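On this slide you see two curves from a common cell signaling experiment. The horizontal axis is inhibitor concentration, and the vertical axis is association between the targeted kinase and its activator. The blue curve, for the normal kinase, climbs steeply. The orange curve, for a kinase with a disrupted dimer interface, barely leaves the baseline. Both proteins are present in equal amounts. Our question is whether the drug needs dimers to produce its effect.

What would orange look like if the mutant simply held the drug less tightly? It could look just like this. Interface mutations can loosen binding several-fold, and equal expression tells you nothing about occupancy.

Before interpreting orange, then, purify both kinase domains and compete your drug against a fluorescent tracer. Get the tracer's Kd for each, keep protein low enough to avoid depletion, and compute Ki = IC50 / (1 + [tracer]/tracer Kd). Do it again whenever you change compounds, because one mutation can penalize one inhibitor and spare the next.

If Ki goes up, stretch that horizontal axis to match. Add a cellular dimerization assay over the same range, and compare how far the affinity and both response curves move, along with their raw heights.

You may argue for dependence when the drug binds normally, or demonstrably saturates both proteins, and dimers and response both disappear. If orange rises but dimers remain, you have not shown independence. And if no mutant gives you a clean test, say the question is open.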